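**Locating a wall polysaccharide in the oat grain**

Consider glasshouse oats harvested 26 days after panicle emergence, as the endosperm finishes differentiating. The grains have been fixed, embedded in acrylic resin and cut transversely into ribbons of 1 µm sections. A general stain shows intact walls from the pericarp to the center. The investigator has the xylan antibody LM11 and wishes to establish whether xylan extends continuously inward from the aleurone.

The customary preparation is arabinofuranosidase digestion, which here creates a false gap. The aleurone brightens and the lobes appear faintly, suggesting success, while three or four subaleurone layers remain almost dark. These layers label strongly after NaOH, probably because it strips acetyl groups that the enzyme cannot remove. Continuity must therefore be judged after alkali.

Begin with 30 minutes in 2 M urea to swell the walls, followed by thorough PBS washes. Try 0.1 M NaOH at room temperature for 30–60 minutes, adjusting strength and duration to the least that gives maximal labeling on intact, attached sections. Give adjacent sections enzyme or buffer instead. Rinse until neutral and block with 1% BSA in PBS for half an hour. Incubate in LM11 for an hour or more at room temperature and overnight at 4 °C, then detect and image all sections identically.

Specific signal disappears after xylanase, or when LM11 is preabsorbed with wheat arabinoxylan. The acetyl explanation rests on qualitative images and remains unproven, since alkali also breaks ferulate esters and loosens walls.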